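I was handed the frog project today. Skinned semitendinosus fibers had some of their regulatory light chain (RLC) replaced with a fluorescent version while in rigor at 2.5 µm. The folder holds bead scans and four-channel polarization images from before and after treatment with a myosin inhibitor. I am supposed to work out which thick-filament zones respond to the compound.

I first need to know where the probe went. I could argue that strained heads shed RLC more easily, but in rabbit psoas access appears to win, and label favors sites outside overlap. Assuming thin filaments near 1.0 µm, which I must verify, overlap started 1.25 − 1.0 = 0.25 µm from the M-line. I therefore expect a bright P-zone even without inhibitor. The evidence across labs is mixed, and this is frog, so I will check.

I will get the point spread function (PSF) from the beads and fit total intensity with blurred uniform and zonal densities, ρ, starting at 10% nonspecific binding. That separates real enrichment from tips dimmed by blur.

The drug response must come from orientation. The four channels give me P2 = (3⟨cos²θ⟩ − 1)/2 for probe angle θ to the filament. I will fit zones by convolution, using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], and trust changes that persist under both density models.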